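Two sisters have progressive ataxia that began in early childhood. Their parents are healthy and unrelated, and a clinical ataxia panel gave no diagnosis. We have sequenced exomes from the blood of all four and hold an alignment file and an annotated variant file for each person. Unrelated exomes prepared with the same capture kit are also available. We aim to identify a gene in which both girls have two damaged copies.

Candidate selection will use the sisters alone. We will list every gene, with or without a disease association, in which they share at least two rare heterozygous coding or splice-region variants.

Only then will each variant be labeled paternal, maternal, both or neither. Pairs with one allele from each parent will rank highest, but pairs with an unassigned allele will remain. Requiring both parental calls would silently remove the causal gene if either carrier were miscalled, a particular risk beside repeats.

For every unassigned allele, we will examine all four alignments regardless of genotype quality, comparing alternate reads, depth, strand balance and nearby indels. Parental reads resembling the daughters' will count as support for inheritance. Low coverage will leave the origin open, and the same signal in unrelated exomes will suggest an artifact.

Rejection on inheritance will require read evidence, such as a healthy parent clearly carrying both alleles, assuming complete penetrance. Survivors will undergo Sanger sequencing in the family, with RNA testing for suspected splice effects. Homozygous variants and deletions will be sought separately.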